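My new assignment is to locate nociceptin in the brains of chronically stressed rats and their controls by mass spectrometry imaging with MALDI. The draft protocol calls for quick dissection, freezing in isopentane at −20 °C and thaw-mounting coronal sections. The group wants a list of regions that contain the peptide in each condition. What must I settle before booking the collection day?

The collection itself has to change. Nociceptin goes undetected in rat brain prepared this way, so I could spend the whole cohort on blank maps. Many other intact neuropeptides give only a half to a sixth of what they give in heat-stabilized tissue, while their fragments get stronger. Faster hands won't save me, since this happens even with freezing at one minute.

My money is on peptidases cutting after death, though I wouldn't be shocked if heat also helped the peptides extract or ionize. Freezing merely puts enzymes on hold, and 95 °C wrecks most of them for good.

I'll need a conductive heat stabilizer beside the dissection bench. A workable routine is to load the whole fresh brain, evacuate the holder and start a minimal-compression program a minute after decapitation, then store at −80 °C. I may get slight flattening, drying or little holes, but images can still be usable at 150 µm, which suits a regional list.

I'm rewriting the draft so that every brain, stressed or control, is heated to 95 °C before freezing.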